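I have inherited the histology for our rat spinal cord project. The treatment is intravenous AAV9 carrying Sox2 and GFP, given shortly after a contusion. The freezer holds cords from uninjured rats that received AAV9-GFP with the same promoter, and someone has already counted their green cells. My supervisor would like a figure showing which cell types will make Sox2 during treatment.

Those counts describe GFP in an intact cord. A contusion disrupts the barrier the vector crosses, and Sox2 may change the cells that receive it. Either could reorder my list of labeled cell types, so above all I need contused rats given the Sox2 vector at our intended dose, route and time. Injured and uninjured GFP-only rats will be the comparisons.

I'll take cords near days 3 and 7 and at the endpoint, so that brief expression doesn't escape me. I'll stain GFP and Sox2 alongside neuronal, glial and endothelial markers, then record densities and percentages in the lesion, its rim and distant tissue. Because Sox2 can alter identity, I also need independent lineage tracing.

Some cord cells make their own Sox2, so my RNA assay must be specific to the vector. I'll run it, along with a vector genome assay, on populations that look negative.

I'm extrapolating from limited evidence in mouse brain. Comparing my two injured groups will tell me whether the cargo shifts expression here.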